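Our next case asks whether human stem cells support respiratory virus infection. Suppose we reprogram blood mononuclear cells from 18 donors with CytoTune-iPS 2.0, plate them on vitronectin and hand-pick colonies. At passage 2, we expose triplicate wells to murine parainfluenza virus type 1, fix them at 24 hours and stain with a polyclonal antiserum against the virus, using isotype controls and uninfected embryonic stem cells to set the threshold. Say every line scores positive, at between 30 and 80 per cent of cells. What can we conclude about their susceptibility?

Before reading the stain as infection, we should ask whether these cells already contained the antigen. Murine parainfluenza virus type 1 is Sendai virus, and CytoTune delivers its reprogramming factors in Sendai vectors. These replicate in the cytoplasm and make viral proteins that a polyclonal antiserum will recognise. They are lost gradually, often over roughly ten passages or more, so at passage 2 we should expect many cells to retain them. That alone could give 30 to 80 per cent positivity in all 18 lines.

Our controls cannot separate the two sources. Isotype antibodies only measure nonspecific binding, and the embryonic stem cells never received the vector. We need mock-exposed wells of each line, ideally after passaging until RT-PCR and staining show that the vector has gone. We could also assay for the viral F gene RNA, which the vector lacks, looking for an increase over the inoculum.

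The cells may well be susceptible, but we cannot conclude that from this experiment, because they would probably have stained positive without any exposure.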